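When a control omits both an intervention and its supporting equipment, whatever the equipment does is counted as the intervention's work. Take the tiny lipid-protein disks that ferry growth signals to cultured blood stem cells. Unloaded, they can still boost cell counts, by an unknown route, so a buffer control flatters the signal.

Or take a fly made to express extra protein in its clock cells. Its activity may move between day and night, but even unrelated proteins can do that, possibly by taxing protein upkeep. Flies expressing nothing extra can't expose this. The biology differs from the disks, but the gap in the control is the same.

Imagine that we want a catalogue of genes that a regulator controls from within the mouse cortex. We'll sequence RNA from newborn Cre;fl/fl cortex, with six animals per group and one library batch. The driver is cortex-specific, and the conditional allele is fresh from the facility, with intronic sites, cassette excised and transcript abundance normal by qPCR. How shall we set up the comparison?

Here the equipment is written into the genome, and every organ carries it. Choose Cre;fl/+ as your sole reference, and only the mutants depend wholly on engineered copies. Should those work poorly, cortical responses to an ailing heart or thalamus will enter your catalogue as local regulation.

And they can work very poorly. Without any Cre, a floxed allele may be virtually null, although its sites are intronic, its cassette is gone and qPCR detects no change. Before making libraries, examine Cre-negative homozygotes for cortical protein and for known null phenotypes elsewhere. Then sequence fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl. Attribute to cortical deletion only those changes that separate Cre;fl/fl from both Cre;fl/+ and Cre-negative fl/fl.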